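In strand displacement amplification at 37 °C, started by two Cas9 H840A nickases and driven by Klenow exo−, Nb.BbvCI and T4 gene 32 protein, exponential amplification depends on each primer's 3′ overhang. This part extends past the exposed non-target flap into the duplex between the Cas9 sites. Overhangs with a predicted melting temperature (Tm) above 50 °C support amplification, while weaker or absent ones do not. Matching the flap and checking only the primer's overall Tm can therefore cost you the whole reaction.

A likely explanation is that Klenow stops at the opposite Cas9, leaving first-round strands that can pair only with the other primer's overhang. Gene 32 protein may weaken that pairing further. Alternatively, a longer overhang may simply help the primer bind and start copying at its own site. The design is the same either way.

Give each primer a 5′ tail carrying the nicking site, a flap-binding segment and then the overhang. Flap segments with Tm values of roughly 40–56 °C can work, though their effect on efficiency isn't established. As an estimate, the overhang needs 15–25 bases, depending on GC content.

One way to run the reaction is to preincubate the DNA with guide-loaded Cas9 for 15 minutes, then amplify for 90 minutes with final concentrations of 50 nM of each primer and 2 µM gene 32 protein, or 8 µM for genomic DNA. Include no-Cas9 and no-template controls. Even with good primers, expect more short non-specific products as input falls. Add biotin- and Cy5-labeled peptide nucleic acid probes against the amplicon's middle, at about 100 nM each, and read fluorescence after magnetic pull-down. This lowers the detection limit about tenfold compared with gels.

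This design amplifies regions of around 200 bp from PCR fragments and purified human and soybean genomic DNA. Amplification works from about 25 to 43 °C, and best at 37 °C. With other enzymes or temperatures, or with Cas9 removed after nicking, the threshold isn't established, so start above it anyway and compare overhang lengths if amplification is poor. The Tm of the whole target-binding sequence remains the right measure for ordinary PCR, conventional strand displacement amplification of heat-denatured DNA, and the detection probes.

For this Cas9-triggered reaction, calculate the Tm of each primer's 3′ overhang on its own, and lengthen the overhang until that value exceeds 50 °C.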